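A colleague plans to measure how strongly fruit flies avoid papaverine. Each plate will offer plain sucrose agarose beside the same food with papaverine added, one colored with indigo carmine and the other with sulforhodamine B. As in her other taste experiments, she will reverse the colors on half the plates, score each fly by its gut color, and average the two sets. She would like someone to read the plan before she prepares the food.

The step to change is the color reversal. Food containing papaverine appears to make indigo carmine less visible over time, and reversing the dyes only works if both stay detectable in both foods.

Consider her plates with blue papaverine food. If that blue disappears, a fly that ate only papaverine food is scored as unfed, and a fly that ate both foods is scored as choosing plain sucrose. She would overstate avoidance and undercount feeders. Averaging with an equal number of unaffected plates would only halve the error.

A workable design puts red sulforhodamine B at 0.5 mg/mL in the papaverine food and blue indigo carmine at 0.25 mg/mL in the plain sucrose on every test plate. This ties each dye to one food, so any liking for a dye becomes part of the measured preference. She can estimate that liking on separate plates offering red sucrose against blue sucrose.

My recommendation is to go ahead with papaverine always in red, and to run the sucrose-only plates alongside.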